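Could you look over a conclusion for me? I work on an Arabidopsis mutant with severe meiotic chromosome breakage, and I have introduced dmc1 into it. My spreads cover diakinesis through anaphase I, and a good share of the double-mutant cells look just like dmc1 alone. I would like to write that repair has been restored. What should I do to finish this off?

Your observations all end before sister chromatids part. Until then, a broken chromatid can look sound, probably because it is held against its sister. Spread more buds and find at least 50 or so cells per genotype at anaphase II or early telophase II. Calculate the fragmented fraction for each plant, and compare the double mutant with both singles. Check seeds per silique against dmc1 too. Your claim stands only if breaks form and late fragmentation remains near the dmc1 level. Widespread late fragments mean that repair is still defective.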